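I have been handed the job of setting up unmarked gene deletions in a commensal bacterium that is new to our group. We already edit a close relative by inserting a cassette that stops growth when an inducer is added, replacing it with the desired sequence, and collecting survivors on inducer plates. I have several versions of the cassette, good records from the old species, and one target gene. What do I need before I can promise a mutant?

My first instinct is to take our favorite version and pick a few extra colonies. That only covers a modest loss, and I have to allow for complete failure. One repressor residue can matter a thousandfold: xylose-inducible fst-sm works in Streptococcus mutans with either XylR(A7S) or XylR(A7T), yet in S. gordonii essentially only A7T selects. The evidence is limited to a few oral streptococcal strains, so it cannot choose a winner for my organism. Neither can our old records.

1. I will sequence each version's repressor, promoter, ribosome binding site, and toxin gene. Working cassettes can pick up compensatory mutations during construction, so the map may be wrong.

2. I will check the new genome and any plasmids for a matching antitoxin.

3. I will insert several variants in parallel at the actual target. If my host were one of those streptococci, A7T would be my first choice.

4. Before any replacement, I will plate dilutions of several clones per variant with and without inducer. R is CFU/mL without inducer divided by CFU/mL with it. This is the measurement that decides the project. I want at least 1,000, with normal uninduced growth, because leaky toxicity favors suppressors.

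5. If R is near one, I will change variants. I will also try a second locus to learn whether the host or the site is responsible.

6. From replacement frequency f, I will estimate the correct fraction as p = f/(f + 1/R), then screen ln(0.05)/ln(1 − p) colonies for a 95% chance of a hit. At f = 0.001, that is five if R is 1,000 and thousands if R is near one.

7. I will run the replacement beside a no-DNA control, confirm marker loss, sequence the edit, and check any phenotype by complementation.

I will give a delivery date once I have R.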